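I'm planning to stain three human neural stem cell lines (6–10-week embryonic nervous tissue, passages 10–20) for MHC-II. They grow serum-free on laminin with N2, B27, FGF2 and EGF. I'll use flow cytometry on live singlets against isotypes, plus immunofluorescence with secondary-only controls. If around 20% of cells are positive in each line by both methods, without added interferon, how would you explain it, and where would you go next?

Flow on live singlets detects surface protein, and immunofluorescence shows which cells carry it, so agreement above both controls is convincing. MHC-II normally depends on CIITA, which interferon-γ induces but some cells express constitutively. Could these be leftover microglia? They would hardly make up a fifth of three separate lines after ten or more passages in FGF2 and EGF. So I'd read this as constitutive MHC-II expression by a subset of your neural cells. Next I'd co-stain for SOX2 and nestin, sort positives and negatives, measure CIITA and HLA-DRA transcripts, and reculture both fractions to see whether the state is stable. Then I'd test whether they stimulate allogeneic CD4 T cells.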